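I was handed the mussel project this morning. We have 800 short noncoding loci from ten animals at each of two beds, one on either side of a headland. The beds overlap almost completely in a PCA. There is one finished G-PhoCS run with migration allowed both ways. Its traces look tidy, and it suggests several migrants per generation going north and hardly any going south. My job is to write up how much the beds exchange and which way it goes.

Several migrants per generation makes me pause. Above roughly one, G-PhoCS can return different amounts, and even the opposite direction, when rerun on identical data. Probably such well-mixed populations keep little record of which way lineages moved. Tidy traces could just mean this chain settled on one of several explanations.

So I need at least three chains with different seeds. For each, I'll calculate Nm(A to B) = M(A to B) × θ(B) / 4, using the mutation-scaled migration rate and the receiving bed's mutation-scaled size. If either direction exceeds about 1, the tiny southward figure is suspect too. Every run goes in the table, with no pooling of chains that disagree.

To claim northward flow, I'd also need simulated sequences matching our population sizes, split time and sampling, with one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Replicate analyses with our settings must recover true directions without inventing asymmetry.

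I'll check that FST is near zero as corroboration. Unless both chains and simulations justify more, I'm writing "high gene flow, with precise magnitude and direction unresolved."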